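A band near 100 kDa is an odd thing to get from an antibody against a small lipid. Yet I read that antibodies to 9-O-acetyl-GD3 light up this and other bands on blots of pre-B leukaemia proteins. Those proteins probably display similar sugars, which endure the gel and transfer.

Then there's ubiquitin joined to cysteine, a linkage reputedly too frail for routine mass spectrometry. With ample material and no reducing agent, its telltale remnant can be identified after boiling and digestion, since only some has to remain. Both readings warn me against predicting a blank from the processing alone.

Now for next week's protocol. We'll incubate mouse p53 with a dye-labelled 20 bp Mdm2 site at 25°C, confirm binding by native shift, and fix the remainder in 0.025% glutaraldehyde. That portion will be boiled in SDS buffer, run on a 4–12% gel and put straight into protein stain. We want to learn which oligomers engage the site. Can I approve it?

We're treating a label as lost without ever looking for it, and a label held within a larger structure may well persist. Our duplex is like the sugar or the ubiquitin remnant, with SDS as the supposed eraser. As written, we'd get sizes but lose their connection to binding, since empty p53 forms ladders too.

In fact, a short duplex stays with gently fixed p53 on a cold SDS gel, however poorly glutaraldehyde reacts with it. Unlike the ubiquitin case, the attachment is unexplained, so I can't assume it tolerates boiling.

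I'll approve an amended version: fix for 20 minutes, omit heating, and run at 150 V and 4°C for about 3.5 hours. We'll add protein-only and binding-defective controls, scan before staining, and overlay the images, looking for dye near 260 kDa and at steps of 200–250 kDa above it.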